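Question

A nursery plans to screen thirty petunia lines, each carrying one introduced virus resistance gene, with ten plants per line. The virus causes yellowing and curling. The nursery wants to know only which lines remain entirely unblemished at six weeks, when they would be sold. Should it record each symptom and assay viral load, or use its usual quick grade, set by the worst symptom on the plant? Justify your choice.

Model answer

The quick grade collapses two traits into one value, and such values can conceal a large improvement in either trait alone. A single resistance gene can greatly reduce virus and yellowing while curling persists. If the aim were to discover whether the gene has any effect, this grade could wrongly suggest that it has little.

That split may well occur in these petunias, but it cannot change the decision. A green, curled plant is blemished, however little virus it holds. A plant earns the best grade exactly when every symptom is absent, which is precisely what the nursery asks. Fuller records would select the same lines at greater cost.

It should use the usual grade at six weeks and keep the lines whose plants all rate as symptom-free.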